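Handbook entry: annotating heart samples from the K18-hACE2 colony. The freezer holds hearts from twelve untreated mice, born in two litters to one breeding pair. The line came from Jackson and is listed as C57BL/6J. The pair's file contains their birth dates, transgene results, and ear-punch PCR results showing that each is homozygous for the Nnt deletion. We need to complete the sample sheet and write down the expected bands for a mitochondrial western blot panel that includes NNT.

Enter all twelve mice as homozygous for the Nnt deletion, and expect no full-length NNT.

1. Check what the assignment rests on. K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt. When the only evidence is a supplier's label or a history of backcrossing, an intact allele may still be present, and each animal needs testing. Here both parents are verified deletion homozygotes, so neither has an intact allele to pass on.

2. Match each tube to its litter record. This ordinary identity check connects the heart to the two tested parents.

3. Complete the sheet without further Nnt testing. Write "homozygous deletion, inferred from parental PCR" and give the parents' identifiers. Testing the offspring would use time and tissue to establish something that inheritance has already settled.

4. Put supplier and breeding history in their own columns. The deletion describes one locus and does not prove that the rest of the genome is pure C57BL/6J.

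5. Record the blot prediction as no full-length NNT in any of the twelve hearts. The prediction is the same for pups that inherited the hACE2 transgene and pups that did not, because all received two deleted Nnt copies.

6. Run the panel with the usual controls. Include a loading control and a lysate known to contain NNT, since an empty lane is informative only when the transfer and antibody have worked.

7. Analyze the litters together as planned, with your normal handling of sex, litter and batch. Leave Nnt out of the covariates, because it does not vary among these mice.

These instructions also cover later litters from the same pair. If either breeder is replaced, verify the newcomer before extending the assignment to its pups, even if it is a K18-hACE2 mouse shipped directly from Jackson.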